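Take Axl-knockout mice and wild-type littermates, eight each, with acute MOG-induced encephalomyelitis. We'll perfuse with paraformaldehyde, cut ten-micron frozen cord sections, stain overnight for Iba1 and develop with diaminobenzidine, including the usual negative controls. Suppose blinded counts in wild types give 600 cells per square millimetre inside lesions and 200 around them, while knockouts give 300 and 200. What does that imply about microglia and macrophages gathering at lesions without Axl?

Let's follow a microglial cell or incoming monocyte. It senses damage, moves into the lesion, meets dying cells and myelin debris, and may divide or die there. Axl helps it clear debris and survive, so losing the receptor could plausibly reduce its numbers. Perfusion then fixes it within minutes, and it cannot migrate or change expression during the overnight stain. Our counts show threefold enrichment in wild-type lesions and only 1.5-fold in knockouts.

Could the cell be present but too pale to count? We would need half the lesion cells to drop below detection. Iba1 is abundant even in resting microglia, generally rises with activation, and is not known to require Axl. Diaminobenzidine development is also sensitive, so modest dimming would leave cells countable. The matching 200 around lesions argues against a general loss of staining, and a severe loss confined to lesions is unlikely.

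Our cell might instead be packed against its neighbours and counted with them as one. That would mainly undercount the denser wild-type lesions, shrinking the difference rather than creating it.

We can therefore take the result at face value: without Axl, microglia and macrophages accumulate less effectively at lesions. Lesion density is halved, and the excess over surrounding tissue falls from 400 to 100 cells per square millimetre, so some gathering persists. These counts do not tell us whether recruitment, proliferation, retention or survival is responsible, and Iba1 does not separate resident microglia from incoming macrophages.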